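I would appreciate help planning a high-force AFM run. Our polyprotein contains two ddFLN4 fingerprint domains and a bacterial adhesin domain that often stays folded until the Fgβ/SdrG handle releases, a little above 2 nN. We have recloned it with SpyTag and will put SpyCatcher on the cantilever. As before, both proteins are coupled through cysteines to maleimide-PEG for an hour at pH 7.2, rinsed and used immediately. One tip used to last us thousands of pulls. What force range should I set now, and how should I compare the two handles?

What stands out is that your old tips made thousands of pulls on anchors that began as fresh maleimide-thiol adducts. Tension encourages the succinimide ring in these adducts to hydrolyze into a stronger open form, so your best forces probably came from anchors toughened by use. A SpyCatcher tether is pulled to destruction the first time, with its rings mostly closed. Although the handle is covalent, your maximum may well go down.

1. Write out every connection from cantilever to glass, marking any adduct that has been hydrolyzed or loaded before. In your new protocol neither end qualifies, and either can break first.

2. Keep your cantilevers and deflection range, and expect to fall short of 2 nN. Find out how far in a small trial session. Support for this prediction is limited, and the mechanism is inferred.

3. Stay with Fgβ/SdrG if reaching the greatest force is the priority. Otherwise, consider a different anchor chemistry on both sides, mildly alkaline incubation after coupling, or pre-stretching below the breaking force. Each needs validating in your hands, particularly alkali, which can destabilize proteins.

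4. Analyze only single tethers showing both ddFLN4 domains unfolding. Compute loading rate = retraction speed × slope of force against piezo displacement just before rupture. Compare the handles where their rates overlap, using medians and upper percentiles. Record values would favor whichever dataset is larger.

5. Pull the SpyTag construct with untreated anchors and with both ends pre-hydrolyzed, which separates anchor effects from recloning effects. An upward shift points to the closed rings. No shift suggests that hydrolysis was incomplete or that something else fails first.

6. If the adhesin domain never unfolds in the new runs, claim stability only up to the loads those tethers delivered. Fewer unfolding events could simply mean that the anchors broke sooner.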